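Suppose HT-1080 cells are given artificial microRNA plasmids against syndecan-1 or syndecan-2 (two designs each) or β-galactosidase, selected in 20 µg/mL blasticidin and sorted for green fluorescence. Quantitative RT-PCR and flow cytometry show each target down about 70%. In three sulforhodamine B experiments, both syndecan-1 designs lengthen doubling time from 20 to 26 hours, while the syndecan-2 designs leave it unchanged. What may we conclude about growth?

The β-galactosidase control shares the vector, blasticidin selection and sorting, so those steps do not explain the slower growth. Agreement between two different syndecan-1 designs also makes an accidental off-target effect unlikely.

Might the syndecan-1 microRNAs be acting by lowering the related syndecan-2? Both sequences would have to cross-react, and losing syndecan-2 would have to slow growth. Yet deliberately reducing syndecan-2 by about 70% leaves doubling time unchanged, and incidental silencing is unlikely to exceed that. Cross-silencing is therefore a poor explanation for this result.

The change from 20 to 26 hours is a 30% longer doubling time, or about a 23% lower net growth rate. Over 72 hours of exponential growth, controls would expand roughly twelvefold and syndecan-1 knockdown cells roughly sevenfold. Sulforhodamine B measures accumulated cell protein, so this reflects the balance of cell production and loss.

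We may conclude that syndecan-1 supports HT-1080 growth under these culture conditions, whereas a comparable reduction of syndecan-2 has no detectable effect.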